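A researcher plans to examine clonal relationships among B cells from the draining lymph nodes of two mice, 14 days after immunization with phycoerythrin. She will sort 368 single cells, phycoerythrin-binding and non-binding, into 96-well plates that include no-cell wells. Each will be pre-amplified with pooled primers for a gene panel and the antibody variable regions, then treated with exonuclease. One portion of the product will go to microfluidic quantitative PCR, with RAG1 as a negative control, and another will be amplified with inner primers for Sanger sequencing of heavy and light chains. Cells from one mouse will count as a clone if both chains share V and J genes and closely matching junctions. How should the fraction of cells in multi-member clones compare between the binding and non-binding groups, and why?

Each developing B cell assembles its own heavy and light chain genes, and its descendants inherit those rearrangements. Junctional diversity is so great that shared V and J genes with closely matching junctions on both chains almost always indicate common ancestry. After immunization, a limited set of phycoerythrin-specific cells proliferates, and by day 14 germinal centres contain many descendants of each successful founder. Non-binding cells are mostly naive and come from a vast repertoire, so a sample of a couple of hundred will rarely include two relatives.

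Carry-over of amplified DNA between wells could mimic clonality, but it would have to transfer both chains, dominate the recipient cell's own product and favour the binding group. That is unlikely with shared processing, and widespread carry-over would show in the no-cell wells.

The fraction of cells in multi-member clones should therefore be clearly higher among binding cells, reflecting antigen-driven expansion, and near zero among non-binding cells. Many binders may still appear as singletons because only a small part of the response is sampled.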